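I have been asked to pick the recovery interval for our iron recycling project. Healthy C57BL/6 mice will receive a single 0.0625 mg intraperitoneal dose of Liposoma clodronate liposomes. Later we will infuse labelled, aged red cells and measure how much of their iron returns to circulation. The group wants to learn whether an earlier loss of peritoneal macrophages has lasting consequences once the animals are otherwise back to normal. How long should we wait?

The standard choice would be to wait until lavage counts recover, but that tells me nothing about the liver, a major site of red cell disposal. This dose takes out most Kupffer cells in a day, and the population that returns is TIM4-negative. If those cells come from monocytes, I could be measuring iron handling by recent arrivals. I cannot assume that they perform like the originals just because liver totals look normal.

I need a pilot before I can name a date. At 24 hours I will count total and TIM4-positive macrophages in liver, omentum and lavage, using four dosed mice and four given PBS. I will repeat this at candidate intervals, say two, four and eight weeks, with a Kupffer gate that admits TIM4-negative cells. Those are sampling dates, and I should not promise full recovery by any of them.

Blaming an iron phenotype on the cavity would take an independent experiment whichever date I choose. I will book the assay for the earliest interval with restored totals, report the TIM4 fractions alongside it, and present it as iron recycling after depletion and refilling of several tissues.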